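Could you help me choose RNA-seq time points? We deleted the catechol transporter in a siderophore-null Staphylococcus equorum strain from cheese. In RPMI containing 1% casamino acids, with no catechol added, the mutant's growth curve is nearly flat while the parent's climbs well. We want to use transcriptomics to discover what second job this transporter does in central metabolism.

The usual approach is to sequence both strains and interpret the differences, but that could mistake iron starvation for a new function. Casamino acids can supply catechol-like iron carriers, so the transporter may be doing its ordinary job.

This is untested for your lot. Before sequencing, compare washed strains in supplemented and unsupplemented RPMI, each with and without 20 µM FeCl₃, and include a complemented mutant. If the supplement favors the parent, and both iron and complementation rescue the mutant, iron delivery is the likely explanation. Pursue another defect if the gap survives added iron.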